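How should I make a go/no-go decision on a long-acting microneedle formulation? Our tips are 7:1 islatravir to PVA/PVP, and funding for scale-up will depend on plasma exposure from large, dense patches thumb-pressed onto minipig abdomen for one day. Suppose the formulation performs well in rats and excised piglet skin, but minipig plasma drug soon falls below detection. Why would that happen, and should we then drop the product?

**Best answer:** Don't drop it on that evidence. In a live minipig, these drug-rich tips can take two days or longer to dissolve. Peel the patch off after one day and most of the dose goes with it, leaving systemic delivery below 1%. Excised piglet skin takes up about a third of the load in that time, and smaller patches work in rats, so both give false reassurance about timing.

Why dissolution is slower is unsettled. Thick skin without eccrine sweating might supply too little water, or the tips might go in only partway, but neither idea has been tested.

Base your decision on 48 hours of covered wear. With ten 1.76 cm² patches per animal, each carrying 25.5 mg, most tips dissolve and plasma drug remains detectable for five days or more. Expect individual animals to absorb anywhere from about 5% to 60%.

Get that fraction by comparing dose-normalized plasma exposure with intravenous data, because subtracting leftover drug only gives a ceiling. Book the two-day application, and hold the scale-up meeting once those profiles are in.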